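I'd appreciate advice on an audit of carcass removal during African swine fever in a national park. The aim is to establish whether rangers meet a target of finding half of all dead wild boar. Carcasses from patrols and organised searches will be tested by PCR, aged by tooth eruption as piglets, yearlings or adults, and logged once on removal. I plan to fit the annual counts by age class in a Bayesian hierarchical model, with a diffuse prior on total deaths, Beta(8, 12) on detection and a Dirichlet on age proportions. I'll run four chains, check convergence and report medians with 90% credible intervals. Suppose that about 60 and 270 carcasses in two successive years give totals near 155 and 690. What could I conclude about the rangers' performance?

A dead boar enters this dataset only if it lies in searched ground, lasts until someone passes, is noticed and is removed. Animals that die in thickets, decay or are scavenged leave no record. Logging each carcass once prevents double counting, but provides no information about those missed. The expected count is total deaths multiplied by detection probability, so 270 carcasses fit 450 deaths at 60% detection as well as 1,350 deaths at 20%.

The later steps cannot recover that information. PCR and tooth eruption describe only the carcasses found. Piglets probably disappear faster than adults, but without independent knowledge of age at death, missing piglets cannot be distinguished from fewer piglet deaths. The Dirichlet merely divides up the total, and a second year adds another unknown total.

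The scale therefore comes from the priors. Beta(8, 12) has a mean of 0.40 and a 90% interval of roughly 0.23 to 0.58. The fitted ratios, 60/155 and 270/690, are both about 0.39, which is essentially the assumption returned. That prior already gives roughly an 80% probability of missing the target before any carcass is counted. Four chains can converge perfectly on this answer.

Nothing can be concluded about whether the rangers found half the dead boar. They removed 4.5 times as many in the second year, which could reflect more deaths, better searching or both. Refitting with Beta(12, 8) should expose the dependence, giving totals near 100 and 460 and an apparent pass. The audit needs direct information on detection, such as independent searches of the same plots with carcasses marked and left between passes, or decoys placed without the rangers' knowledge across habitats and sizes, combined with search coverage and carcass persistence.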